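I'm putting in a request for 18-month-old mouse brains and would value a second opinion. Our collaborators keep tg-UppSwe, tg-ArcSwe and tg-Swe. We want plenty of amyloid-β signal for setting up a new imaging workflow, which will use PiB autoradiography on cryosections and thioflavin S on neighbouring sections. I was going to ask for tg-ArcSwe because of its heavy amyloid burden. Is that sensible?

Yes. Burden becomes a poor guide among these lines when you want aggregates in a 16,000 g brain supernatant, where tg-UppSwe gives the most 3D6-3D6 ELISA signal despite its low total amyloid-β. You are imaging plaques in sections with PiB and thioflavin, so that exception doesn't apply. Both tg-ArcSwe and tg-Swe have plaques that bind these probes, while tg-UppSwe gives no signal with either. There is no need to compare extracts. Include wild-type sections for background, follow your normal labelling procedures and order tg-ArcSwe as planned.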